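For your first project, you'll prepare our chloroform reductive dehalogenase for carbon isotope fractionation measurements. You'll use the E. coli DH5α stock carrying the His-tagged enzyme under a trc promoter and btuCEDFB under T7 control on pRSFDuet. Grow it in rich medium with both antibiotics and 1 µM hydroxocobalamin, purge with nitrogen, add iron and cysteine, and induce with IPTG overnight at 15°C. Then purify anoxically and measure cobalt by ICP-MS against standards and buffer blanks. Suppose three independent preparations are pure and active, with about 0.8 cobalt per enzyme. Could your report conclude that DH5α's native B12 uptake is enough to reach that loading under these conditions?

ICP-MS gives me total cobalt in the purified sample, regardless of its chemical form or how it got there. Could 0.8 per enzyme be something other than cobalamin? Buffer blanks cover reagent contamination. A cobalt affinity resin could leave metal on the His tag, though I am assuming nickel here. Since the preparations are pure and active, and activity requires a corrinoid, substantial cofactor loading is a reasonable reading.

The harder part is attributing that loading to native uptake when the cells carry a second set of transport genes. DH5α has no T7 RNA polymerase, so IPTG will induce the enzyme from trc, which the host polymerase reads, without driving the T7 promoter ahead of btuCEDFB. It is tempting to treat that plasmid as silent.

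But that only rules out transcription by T7 polymerase. pRSFDuet is a high-copy plasmid, maintained here by selection, and the host polymerase can reach its insert by reading through from other plasmid promoters or starting at cryptic ones. Native Btu proteins are scarce, and chromosomal btuB is repressed through its riboswitch when cobalamin is plentiful. Even weak transcription from many copies could therefore add appreciably to transport capacity, especially over an overnight induction. I don't know that it does in this construct, but nothing measured excludes it.

Native uptake might well suffice with 1 µM hydroxocobalamin and slow protein production at 15°C. Yet native and plasmid-assisted uptake could both give 0.8 cobalt per enzyme, and all three preparations share that ambiguity. It does not affect their use for isotope fractionation.

I would risk crediting the chromosome for the plasmid's contribution, so I cannot conclude that native uptake is enough. I would report about 0.8 cobalt per enzyme in DH5α carrying the btu plasmid without T7 polymerase, and make the stronger claim only if an otherwise identical preparation with empty pRSFDuet reached comparable loading.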